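In oligo-painting FISH of cucumber mitotic chromosomes with double-stranded PCR probes, four labelled secondary oligos, comprising both flank sequences and both reverse complements, paint more brightly than two and reveal more detail in sparsely covered regions. Adding only one per flank, for fear that the complements will anneal to them, sacrifices signal. Painting with four is comparable to that of single-stranded forward- and reverse-strand probes with two secondaries, so you can skip single-strand preparation for the cost of two extra labelled oligos per colour.

For a workable protocol, give each 42-nt genomic oligo two different 35-nt non-genomic flanks and outer 20-nt primer sites. Amplify with unlabelled outer primers, reamplify with TAMRA- or FAM-labelled 20-nt flank primers, and column-purify. Order both flanks as 33-mers, omitting the 2 nt nearest the genomic segment, along with their reverse complements, all labelled at both ends. Premix them as a 10 μM working solution.

Combine 10 μL deionized formamide, 2 μL 2× SSC (conventional mixes use 20× stock here), 1 μL probe, 1 μL secondary mix and 4 μL 50% dextran sulphate. Denature everything together, apply to prepared slides, hybridize overnight at 37 °C and wash as usual. For two colours, use different flanks and eight secondaries.

A PCR product has two strands, so its two flanks offer four distinct binding sequences. These remain accessible after hybridization, and the complementary secondaries recruit more dye to the target. Complementary oligos do anneal in solution, but not enough to cancel the gain. Part of that gain may also reflect more total labelled oligo or better binding by the added pair, but using four works either way.

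If your system differs or painting is poor, image one sparse probe at identical exposure with two secondaries, two at double dose and four, alongside a secondaries-only slide. Keep four if they give the best signal over background, use two if they match, and lower the dose or wash more stringently if secondaries alone stain.

The advantage over two is established for chromosome 5 of cucumber line 9930 with TAMRA. The method itself works with TAMRA and FAM, distinguishes parental homologues of all seven cucumber chromosomes, paints meiotic chromosome 1 and detects mitotic targets down to about 4 kb. Regions lacking probe oligos stay dark. Other species, tissue sections and other flank lengths are untested, so treat the recipe as a starting point there.

By default, keep the probe double-stranded and co-hybridize it with all four dual-labelled secondaries.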